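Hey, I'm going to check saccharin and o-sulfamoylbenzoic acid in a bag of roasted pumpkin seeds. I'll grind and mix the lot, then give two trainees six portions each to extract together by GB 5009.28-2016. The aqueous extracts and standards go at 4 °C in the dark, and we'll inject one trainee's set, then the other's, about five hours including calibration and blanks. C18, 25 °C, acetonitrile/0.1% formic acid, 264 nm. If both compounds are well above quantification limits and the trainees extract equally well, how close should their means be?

Both compounds begin in the seeds, probably concentrated in the surface seasoning. Grinding and mixing the whole bag spreads that variation across both trainees' portions. During extraction, these polar acids favour water, although a little may remain in the meal or clarification precipitate. With equal extraction performance, such losses lower both means alike.

The next opportunity for a difference is the wait, because one set is injected later. Saccharin can hydrolyse to o-sulfamoylbenzoic acid, which would lower one result and raise the other. However, appreciable hydrolysis needs heat, extreme pH or much longer storage, and ring closure in the reverse direction also needs forcing conditions. The sets are separated by only about two and a half hours on average, so a 2% difference would require a loss approaching 1% per hour. That is implausible in clarified extracts or standards kept dark at 4 °C. Both compounds should also remain dissolved, and minutes in dilute formic acid at 25 °C will change neither.

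Finally, detector or retention drift could be mistaken for a trainee effect. With a thermostatted column and peaks well above quantification limits, drift over five hours should be roughly a percent or less, and a closing standard would reveal anything larger.

The means should therefore agree within ordinary repeatability, probably within a few percent for each compound. As a rough guide, a portion-to-portion variation of 3% gives a standard error of 1.7% for the difference, so gaps up to about 4% would be unremarkable. The planned injection order should introduce no meaningful bias.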